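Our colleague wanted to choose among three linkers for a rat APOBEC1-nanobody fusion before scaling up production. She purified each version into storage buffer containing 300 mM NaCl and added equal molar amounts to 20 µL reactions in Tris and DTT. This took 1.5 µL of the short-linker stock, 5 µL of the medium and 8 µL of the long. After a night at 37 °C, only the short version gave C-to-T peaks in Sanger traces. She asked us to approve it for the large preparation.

The unequal stock volumes gave these reactions about 23, 75 and 120 mM NaCl, calculated as stock salt concentration × added volume / reaction volume. Purified APOBEC1-nanobody can lose all Sanger-detectable activity by 75 mM, so the apparent winner may simply be the most concentrated preparation. The linkers cannot be ranked yet.

She should concentrate the dilute stocks and match every reaction at about 20 mM final NaCl, in 20 mM Tris pH 7.5 with 5 mM DTT and RNase inhibitor. Each should contain 1.2 µM enzyme and 0.1 µM RNA and run for 16 hours beside a no-enzyme control. The temperature must stay at 37 °C, since room temperature can also erase the signal. She can then compare T/(C+T) peak heights at the same cytosines, treating roughly 25% as good activity.

The salt limit is known from one fusion, and experience elsewhere is mixed. Running each version at 20, 50, 75 and 150 mM will check it and show whether the chosen enzyme can be held inactive in saline during targeting.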